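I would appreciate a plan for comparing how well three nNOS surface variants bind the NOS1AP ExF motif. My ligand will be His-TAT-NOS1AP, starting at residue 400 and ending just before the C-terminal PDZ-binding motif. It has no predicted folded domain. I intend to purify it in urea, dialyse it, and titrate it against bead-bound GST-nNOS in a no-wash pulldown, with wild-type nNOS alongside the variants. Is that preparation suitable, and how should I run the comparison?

Your urea preparation is suitable. Denaturing purification causes trouble when the NOS1AP fragment must put its C-terminal motif into the nNOS PDZ pocket, where it competes about thirtyfold more weakly than native material. Your construct ends before that motif, and your measurement concerns only the ExF anchor. The version without the terminal motif binds equally well after either kind of purification, so you can proceed as usual.

1. Lyse in your standard urea buffer, clarify the extract and purify the fragment on nickel resin. Make enough for the entire comparison, so that every variant sees the same ligand.

2. Dialyse thoroughly into binding buffer, since residual urea could disturb nNOS. Spin out any precipitate, check purity on a gel and measure the soluble concentration.

3. Load beads with equal amounts of wild-type nNOS and each variant. Verify the loading, and prepare GST-only beads to measure background.

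4. Add a dilution series of fragment that extends well below and above half-saturation. A pilot with wild type will locate the range. Keep volume, temperature and bead quantity constant, and allow binding to reach equilibrium.

5. Separate the beads from the liquid without washing, and quantify the fragment in each. Subtract the GST-only signal from the bead signal to account for trapped liquid and nonspecific sticking.

6. Plot specifically bound fragment against free fragment and fit bound = Bmax × free / (Kd + free). Use the measured free concentration, because the beads may remove a substantial share of what you add.

7. Repeat the titrations independently and express each variant's Kd relative to wild type.

You need neither a native reference batch nor a pocket competition assay for this question. Go ahead with urea, and report the values as binding through the ExF anchor.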